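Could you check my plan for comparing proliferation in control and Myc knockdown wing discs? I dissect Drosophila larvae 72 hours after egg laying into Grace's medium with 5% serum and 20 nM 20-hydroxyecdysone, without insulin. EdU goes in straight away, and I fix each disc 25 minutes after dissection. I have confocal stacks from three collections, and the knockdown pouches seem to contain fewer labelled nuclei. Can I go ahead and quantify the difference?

Your discs spend only 25 minutes alive outside the larva, so their labelling should largely reflect their state in the animal. Medium becomes a concern when discs this young must keep growing in it for many hours. Extracellular adenosine, which larvae clear with secreted enzymes, can inhibit proliferation, and for a long movie I would add adenosine deaminase at about 8.3 ng/ml. A short pulse followed by fixation is unlikely to need it. Keep your medium and analyse the stacks you have.

Hide the genotype labels, and outline each pouch using the same landmarks. Count EdU-positive and total nuclei in three dimensions, with a consistent threshold, and divide the first count by the second. This keeps a smaller pouch from appearing less proliferative merely because it has fewer cells. Plot one value per larva, and compare genotypes with collection included as a blocking factor.

If the fraction is lower in the knockdown, report that a smaller proportion of its cells are in S phase.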